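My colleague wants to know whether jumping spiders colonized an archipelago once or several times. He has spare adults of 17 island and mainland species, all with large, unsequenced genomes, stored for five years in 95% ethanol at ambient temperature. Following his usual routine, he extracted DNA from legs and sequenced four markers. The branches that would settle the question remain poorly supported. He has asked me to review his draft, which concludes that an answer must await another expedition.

Spiders can retain usable RNA after years in strong ethanol, probably because they are dehydrated. His jars could therefore supply thousands of shared genes, making the expedition premature. He should keep vouchers and pilot a few spares, since the failure rate is unknown. Each should be blotted, powdered whole over liquid nitrogen, and extracted with 900 µl of TRIzol and 8 µl of glycogen. He should then sequence and assemble amplified cDNA from good extracts. If BUSCO recovery is high, he can process the remaining species, rebuild the tree from single-copy orthologs, and reassess colonization.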